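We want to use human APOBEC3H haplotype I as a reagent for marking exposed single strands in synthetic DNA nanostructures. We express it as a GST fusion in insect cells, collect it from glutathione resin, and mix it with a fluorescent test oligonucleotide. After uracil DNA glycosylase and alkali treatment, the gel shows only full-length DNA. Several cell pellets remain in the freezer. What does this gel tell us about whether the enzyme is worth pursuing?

Work backwards from the missing band. A short fragment appears when alkali breaks an abasic site, which the glycosylase makes by removing a uracil, which the deaminase makes from cytosine. Each oligonucleotide carries one dye, so with complete cleavage and background subtracted:

Fraction deaminated = product / (product + remaining substrate).

At low conversion, this fraction is roughly proportional to:

Enzyme amount × intrinsic activity × share surviving preparation × time.

A blank lane therefore cannot distinguish zero intrinsic activity from zero survival. For this fusion, survival is the term to suspect, because elution can remove all detectable activity. The cause is unknown, so neither speed nor RNase is an assured remedy. It follows that you should omit elution and assay the enzyme on its resin. Bound enzyme also decays at 4°C, so the beads must be fresh.

1. Capture the fusion from a new pellet. Wash with cold PBS containing 250 mM NaCl and 1% Triton X-100, then without the detergent.
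2. Make a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. At once, transfer 18 µL portions with a wide-bore tip, remixing between them.
4. Add 2 µL of 1 µM fluorescent oligonucleotide whose only cytosine follows a thymine. Start with two hours at 37°C, keeping the resin suspended.
5. Spin, treat the supernatant with glycosylase and then alkali, and quantify on a denaturing gel.

Controls test each link in the argument. E56A catalytic mutant beads and a reaction without glycosylase should be blank, while a uracil oligonucleotide exposed to beads should be recovered and cleaved.

The elution loss is an unquantified observation for one construct, so check it with equal amounts of bound and eluted protein from one batch. If your nanostructures require soluble enzyme, try Strep-tagged haplotype I from human cells, eluted with desthiobiotin.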